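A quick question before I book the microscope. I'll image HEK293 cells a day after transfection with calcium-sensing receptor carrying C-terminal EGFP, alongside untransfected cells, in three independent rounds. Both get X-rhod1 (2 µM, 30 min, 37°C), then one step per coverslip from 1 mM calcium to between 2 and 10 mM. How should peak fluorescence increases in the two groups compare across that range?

I'll follow the calcium first. Outside the cell it binds the receptor, which drives Gq, IP3 and release from the endoplasmic reticulum. Pumps and mitochondria then remove it, so I'd image every second or two to catch the peak. Untransfected HEK293 cells have little functional receptor and admit little extra calcium directly.

Could EGFP break that chain by disturbing folding or coupling? It would have to nearly abolish signalling to erase the contrast. It sits beyond a long cytoplasmic tail, far from the calcium-binding domain, and such fusions generally signal well, so I'd expect a modest shift at most.

Next I'll follow the dye. Some cationic X-rhod-1 will enter mitochondria at 37°C, which could raise the baseline and prolong the signal. But mitochondria also take up the released calcium, so this should alter amplitudes without reversing the comparison.

I expect EGFP-positive cells to show peak ΔF/F₀ rising sigmoidally with calcium: small at 2 mM, half-maximal at roughly 3 to 5 mM, and approaching a plateau by 8 to 10 mM. Untransfected cells should stay nearly flat, perhaps with small rises at the top. I'd go ahead and book.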